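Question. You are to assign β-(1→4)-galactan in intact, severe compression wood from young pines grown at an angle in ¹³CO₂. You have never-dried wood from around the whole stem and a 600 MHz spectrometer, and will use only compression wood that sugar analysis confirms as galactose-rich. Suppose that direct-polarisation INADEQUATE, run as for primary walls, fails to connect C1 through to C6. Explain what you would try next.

Model answer. A shortage of galactan is the obvious explanation, but the sugar analysis excludes it. What remains untested is whether a method chosen for a polymer's behaviour in one environment suits it in another. Following a chain of bonded carbons requires each link to be distinguishable. When a matrix suppresses motion and locks in structural variation, resonances widen, and the trail is lost wherever they coincide with those of another component.

In compression wood, galactan is less mobile and more disordered than in primary walls, although the sample has never dried. The interfering component is cellulose. Selecting for mobility therefore discards much of the wanted signal, and INADEQUATE with cross polarisation also yields only fragments. Persisting with either would leave an abundant polymer unassigned.

I would read each residue from its most distinctive carbon, C4, using cross-polarisation proton-driven spin diffusion. I would choose 1 ms ramped contact, a 2 s recycle delay and 30 ms mixing, short enough to confine most cross peaks to one residue. Opposite wood, which is poor in galactan, would be acquired and processed in the same way.

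At 78.5 ppm for 4-linked galactose, and at 69.5 ppm for terminal galactose, I would calculate the compression slice minus k times the opposite slice. I would set k initially to match cellulose C4 at 89 ppm, then vary it and reject peaks that move. An acceptable backbone difference should contain C1 near 105 ppm, three carbons within 72–76 ppm, and C6 near 62 ppm.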